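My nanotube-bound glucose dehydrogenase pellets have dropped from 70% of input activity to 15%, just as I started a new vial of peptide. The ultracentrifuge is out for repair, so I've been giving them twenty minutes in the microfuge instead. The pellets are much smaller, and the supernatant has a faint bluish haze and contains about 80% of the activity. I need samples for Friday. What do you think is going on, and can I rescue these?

Your nanotubes are most likely still in the supernatant, because the microfuge pulls far less hard than the ultracentrifuge. The bluish haze suggests suspended tubes, and with 95% of the activity accounted for, the samples should be recoverable.

Keep the supernatants cold and borrow an ultracentrifuge, matching your old g-force and time. Otherwise, try an aliquot at top speed for 60 to 90 minutes at 4 °C. If haze and activity pellet together, process the rest. Failing that, collect and wash the tubes on a 300 kDa spin filter, first checking that free enzyme passes through.

Suspect the new peptide only if the haze clears but the activity stays in solution. In that case, reload onto tubes from the old lot, starting today if you have any.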